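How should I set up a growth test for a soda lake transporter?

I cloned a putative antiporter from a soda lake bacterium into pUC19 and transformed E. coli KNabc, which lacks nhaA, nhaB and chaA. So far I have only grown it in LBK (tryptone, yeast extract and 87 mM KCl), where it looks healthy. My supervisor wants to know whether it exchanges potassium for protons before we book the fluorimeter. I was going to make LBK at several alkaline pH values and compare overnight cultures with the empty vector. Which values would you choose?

Choose pH 8.0, but first take the KCl out of your recipe, because that matters most.

Extra potassium makes the host itself more tolerant of alkali. In LBK at pH 8.0, expect the empty vector to grow, leaving you to judge one cloudy tube against a cloudier one. You can stop it at about pH 8.5, but cells with a working antiporter may stop too, and you could discard a good gene. Tryptone and yeast extract provide enough potassium for rescue without giving the host that protection.

1. For one litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM). Titrate with Tris base to a final pH of 8.0, and prepare a pH 7.0 version too. Keep KCl, NaCl, KOH and NaOH out of both.
2. Alongside your clone, run empty pUC19, a known K⁺/H⁺ antiporter and an antiporter that carries only Na⁺ and Li⁺. That last control tells you whether stray sodium could account for growth.
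3. Grow starters in the pH 7.0 medium to OD600 1.0, then inoculate both media at 1%.
4. Incubate at 37 °C and measure OD600 at 24 hours. Rescued cells can be slow to start, so the next morning may be too soon.
5. Trust the run only if everything grows at pH 7.0 and, at pH 8.0, the positive control grows while both negative controls fail. Otherwise, try small steps between pH 7.5 and 8.5 and take the mildest that separates them, since trace cations differ between batches.
6. If your clone fails, retest with 87 mM KCl, as a low-affinity transporter might need it. If it grows, book the fluorimeter and confirm by acridine orange dequenching in everted vesicles, using sodium-free KCl.

This recipe has been tried on very few transporters, so let your own controls show that it works in your hands.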